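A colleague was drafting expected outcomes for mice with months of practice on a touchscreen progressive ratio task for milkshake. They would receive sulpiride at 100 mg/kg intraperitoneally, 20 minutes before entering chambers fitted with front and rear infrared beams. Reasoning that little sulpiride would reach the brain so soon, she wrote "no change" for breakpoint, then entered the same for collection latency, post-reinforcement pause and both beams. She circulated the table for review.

The three task predictions are reasonable, but the beam entries should read "likely to decrease". They were copied from breakpoint on the assumption that all behaviour has the same threshold for dopamine blockade. Marginal exposure can reduce spontaneous movement while heavily rehearsed, cued actions continue normally. Fetching milkshake is one of those actions, so a mouse may collect promptly and still move around less.

Rewrite the table with trained and spontaneous behaviour predicted independently. Expect steady breakpoint and latencies, with front and rear activity down by very roughly a quarter. Define activity as each beam's breaks divided by session minutes, because quitting time determines how long counting continues. Compare it with the same animals' vehicle sessions in this experiment.

If that pattern appears, report an active drug, and try a delay of about 40 minutes before increasing the dose. The expectation rests on limited evidence and may not hold at other doses or delays, so confirm it in these mice. A fall in activity would not by itself show that the drug acted centrally.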